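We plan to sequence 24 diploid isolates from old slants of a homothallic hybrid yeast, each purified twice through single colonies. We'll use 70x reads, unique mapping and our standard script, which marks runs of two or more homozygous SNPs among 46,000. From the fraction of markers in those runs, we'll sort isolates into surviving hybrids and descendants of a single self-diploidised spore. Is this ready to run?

Most people would ask whether a mixture of strains could mimic a hybrid, but your colony purification deals with that.

What caught my eye was the permissive rule applied across so many sites. Scattered errors become serious when the real signal is rare enough for them to rival it. That happens when people count loss-of-heterozygosity events: tracts under ten SNPs can be false even at 70x, probably from diploid miscalls, so they need a cutoff calibrated on tetrads.

Your script may well produce some of those tracts, but your signal covers the genome. A spore that has diploidised by mating-type switching is homozygous at essentially every marker, whereas a surviving hybrid keeps many thousands of heterozygous ones. A sprinkling of false pairs and triplets can't move an isolate from one class to the other. Run the script as it stands, and sort the isolates by their homozygous fraction.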